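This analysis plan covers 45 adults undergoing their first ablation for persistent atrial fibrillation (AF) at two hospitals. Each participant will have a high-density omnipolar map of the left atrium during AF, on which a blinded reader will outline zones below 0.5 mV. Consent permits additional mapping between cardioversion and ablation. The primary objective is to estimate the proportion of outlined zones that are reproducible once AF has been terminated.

The reference will comprise bipolar maps paced at 600 and 250 ms under otherwise identical conditions. Slow pacing alone would misclassify tissue whose voltage falls only near AF rates, which probably explains most disappearing zones. Because supporting evidence is limited, we will report how often they return.

Zones below 0.5 mV at 600 ms will be classed as fixed, those below it only at 250 ms as functional, and the rest as unconfirmed. The endpoint is (fixed + functional) / zones assessed at both rates. Without a fast map, disappearing zones will remain indeterminate.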